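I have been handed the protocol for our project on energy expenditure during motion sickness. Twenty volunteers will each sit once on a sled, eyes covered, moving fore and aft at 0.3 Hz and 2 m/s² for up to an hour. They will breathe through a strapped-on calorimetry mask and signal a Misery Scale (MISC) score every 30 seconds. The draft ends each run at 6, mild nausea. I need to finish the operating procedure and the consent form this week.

I should end each run before nausea begins, at the first rating of 4 or higher. The deciding question is whether vomiting is tolerable, and inside a mask it is not. Stopping at 5 would give more data, but avoidance matters more here. Both thresholds are untested precautions, so I still need a mask that comes off instantly and a consent form that mentions vomiting.

The draft looks cautious because retching is 9 and vomiting is 10. But those numbers only order the symptoms. Someone can hold steady for minutes, reach 6, and retch before my next prompt. Volunteers must therefore signal every change at once.

What would keeping 6 mean? Nearly everyone would reach it at this intensity. Over several sessions, roughly a quarter of people can be expected to retch or vomit within half a minute of getting there. For single visits, I multiply headcount by a planning risk of 6–25%. That gives about one to five of my twenty, and I would have to base consent and cleaning on five.

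I will never prolong a run because a forecast looks good. Accumulation models with fast and slow pathways always level off, so they miss sudden rises. I can fit MISC = a·t^b to each person's ratings against time t. A value of b above 1 flags acceleration, where those forecasts are worst, though a lower value clears nobody.

Shorter runs will still be useful. Final MISC divided by exposure time summarises a steady climb, and model fits ending at 3 can roughly indicate susceptibility. Fits ending at 2 tell me little.

The evidence is thin and comes mostly from susceptible young men, so I will pilot the rule without the mask. I will keep recording after the sled stops, count cases per person and per session, and lower the threshold if needed. Even no cases among n people leaves a possible risk of about 3/n.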